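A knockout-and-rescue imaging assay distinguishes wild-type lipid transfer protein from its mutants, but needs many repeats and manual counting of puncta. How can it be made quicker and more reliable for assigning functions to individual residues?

I would convert the readout to flow cytometry, provided the puncta reflect a pathway with a suitable reporter, such as mCherry-GFP-LC3 for autophagy. Put tagged variants into one landing-pad site in a clonal knockout, gate on matched expression, and scale results between empty vector and wild type. Validate against your known mutants first. For hundreds of variants, sort a pooled library into bins and sequence them.

If only puncta will do, image 96-well plates automatically and count with CellProfiler using fixed settings. Aim for several hundred cells per variant on three separate days, treating days as replicates. Mixing differently labelled wild-type cells into each well controls for staining variation.

Before assigning a residue a function, check abundance and localisation, and compare conservative with disruptive substitutions, since misfolding also abolishes rescue. In bridge-like proteins such as ATG2A, a correctly localised mutant may still tether poorly, so test liposome tethering with purified protein before attributing failed rescue specifically to transfer.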